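A clean sequence from lizard blood looks like proof of a single infection. Yet primers designed for the parasite Hepatozoon can prefer its relatives, so in an animal carrying both, the intended target goes unseen.

Gene counting has a similar weakness. A variant beneath a PCR primer can stop one copy from amplifying, giving a tidy answer that is one too low. Both assays favour certain sequences, and repeating them repeats the omission.

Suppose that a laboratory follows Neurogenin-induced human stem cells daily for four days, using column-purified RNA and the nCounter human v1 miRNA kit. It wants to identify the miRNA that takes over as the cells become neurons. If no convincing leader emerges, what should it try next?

Here the panel does the recognising that primers did above. An overlooked miRNA would be the hidden parasite, leaving the others with inflated shares and suggesting that nothing takes over.

This kit can miss miR-124 even when qRT-PCR indicates that it dominates these neurons. The evidence is slim and, unlike the primer failures, unexplained.

The next experiment is therefore qPCR on the same RNA, with targets chosen from neuronal biology as well as from the counts. Measure miR-124 alongside two anchors that both methods detect well, such as miR-302a and miR-96. Multiply each anchor's normalised counts by 2^(anchor Cq − miR-124 Cq), where Cq is the cycle of detection. Enter the average as a qPCR-derived estimate, and recalculate every day's shares.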